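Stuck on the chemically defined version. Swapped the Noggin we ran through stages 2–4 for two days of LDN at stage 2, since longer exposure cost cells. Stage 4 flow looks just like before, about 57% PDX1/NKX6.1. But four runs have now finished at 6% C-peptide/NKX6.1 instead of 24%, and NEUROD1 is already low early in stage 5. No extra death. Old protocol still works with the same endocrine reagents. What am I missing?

Most likely, brief LDN isn't replacing sustained Noggin. It can preserve PDX1/NKX6.1, and even suppress the intestinal marker CDX2, without improving endocrine competence, so neither stain can validate the swap. Go back to Noggin through stages 2 to 4 for now, since recombinant Noggin is compatible with defined medium.

Whether timing or the compound is responsible is uncertain. BMP signaling returning in stages 3 and 4 could induce ID proteins, which restrain the endocrine program. To check, split one run into your current protocol, the Noggin control, and the LDN pulse followed by either Noggin or low-dose LDN (try 25 and 50 nM) through stages 3 and 4. Add a stage 4-only LDN arm, which may spare cells. Measure phospho-SMAD1/5 or ID1 at the end of stage 4, then NEUROG3, NEUROD1 and NKX2.2 about three days into stage 5.

Rescue by late Noggin implicates the gap. Otherwise, reduce the stage 2 LDN. Adopt a replacement only if its final C-peptide/NKX6.1 yield matches Noggin's.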